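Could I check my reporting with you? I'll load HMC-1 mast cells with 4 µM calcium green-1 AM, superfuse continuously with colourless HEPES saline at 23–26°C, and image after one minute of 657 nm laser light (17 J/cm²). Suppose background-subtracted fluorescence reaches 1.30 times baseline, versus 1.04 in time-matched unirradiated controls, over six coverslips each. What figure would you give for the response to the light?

The 17 J/cm² catches my eye, because that's about 280 mW/cm², and mast cells can respond to heat. But water absorbs only roughly 0.3–0.4% per centimetre at 657 nm, which gives about 0.01–0.02°C of warming even with no heat loss. Your saline is colourless, the dye barely absorbs there, and superfusion carries heat away, so warming can't plausibly explain the rise.

Your controls account for drift, so I'd take 1.30/1.04 = 1.25 and report a 25% increase in calcium green fluorescence over time-matched controls, equivalent to a difference of 0.26 in F/F₀. Give both group means and a confidence interval, using six coverslips per group as your n.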